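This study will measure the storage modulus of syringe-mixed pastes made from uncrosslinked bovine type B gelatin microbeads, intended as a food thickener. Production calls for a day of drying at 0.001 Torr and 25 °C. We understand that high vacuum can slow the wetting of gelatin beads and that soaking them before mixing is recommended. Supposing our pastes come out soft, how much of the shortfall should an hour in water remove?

The gelatin here is bovine type B, whereas the effect and its remedy are established for uncrosslinked porcine type A beads mixed at 20 wt% in deionized water. In that material, this drying schedule makes wetting roughly six times slower, which delays gelation. An hour in water essentially closes the gap, in that vacuum-dried and air-dried beads mix to comparable stiffness when both are soaked. For our material, the size of both the lag and the recovery will be determined as follows.

1. We will divide one solvent-washed batch, so that both portions share the same bead sizes.
2. One portion will follow the production schedule. The other will lie in a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, and will be sealed without any vacuum.
3. We will time the absorption of a 20 µL water droplet on each powder.
4. Each sample will contain 400 mg of beads and 1.6 mL of deionized water. Each powder will be tested both unsoaked and after 60 minutes in that water at room temperature.
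5. After expelling trapped air, we will mix at 25 °C for 100 cycles at one per second, then immediately measure storage modulus between parallel plates at 25 °C, 1 Hz and 0.5% strain.
6. We will report the ratio of vacuum-dried to air-dried modulus separately for unsoaked and soaked samples. Movement of that ratio toward one shows how much soaking removes.

Unsoaked readings alone could not distinguish a weak thickener from one that hydrates slowly. A gap that closes with soaking will be attributed to slow hydration, while one that remains will be taken to suggest a lasting change.

Production will keep its schedule unchanged if there is no lag. Otherwise, beads meant for immediate mixing will be air-dried.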